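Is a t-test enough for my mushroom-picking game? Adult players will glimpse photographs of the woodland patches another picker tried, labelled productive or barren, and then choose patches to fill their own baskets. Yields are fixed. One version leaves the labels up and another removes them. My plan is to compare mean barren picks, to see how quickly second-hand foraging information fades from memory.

**Accepted answer:** That test measures the performance gap, but can't show fading. In grid-search games, removing a brief demonstration leaves about one adult in seven consistently duplicating it, duds included. They remember every location while making the average look forgetful.

Check whether your photographs do this too. Flag players who duplicate the other picker's full selection in at least 50% of rounds featuring a barren patch, and compare their share between versions. Don't discard them, as memory difficulty is one possible reason for the habit. Give results for everyone, then for flagged players separately.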